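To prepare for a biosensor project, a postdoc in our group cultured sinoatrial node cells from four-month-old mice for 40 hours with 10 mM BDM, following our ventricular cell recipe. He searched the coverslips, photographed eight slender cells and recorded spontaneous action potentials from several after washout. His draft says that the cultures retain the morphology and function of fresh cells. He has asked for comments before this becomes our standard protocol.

The photographs show that some good cells remain, but the draft makes a claim about all of them. Across whole fields, expect 40 hours in BDM to leave cells shorter and rounder, much like unsupplemented medium. A small minority still look fresh, and searching a coverslip finds exactly those. I recommend these revisions, of which the first three matter most.

1. Replace BDM with 20 µM (S)-nitro-blebbistatin, which protects both length and spindle fraction. Standard blebbistatin at about 6.5 µM protects length, but allows a modest loss of spindles and adds autofluorescence that hampers FRET.
2. Share each isolation among the candidate drugs, including BDM, and a control without any. Capture wide fields at random positions at 0 and 40 hours.
3. Score every cell. Spindle percentage is 100 × elongated cells / all cells, including the round ones. Log cells per field to reveal detachment.
4. Trace length along the midline and specify whether round cells contribute. Present it beside spindle percentage, with both axes starting at zero, since scarce spindles can still be normal in length.
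5. Handle all conditions alike. Seed on laminin with 10% serum and the assigned drug. After four hours at 37°C, move to serum-free medium with that drug and any vector.
6. Begin with about three isolations. Use the decline and its variability to choose a sample size able to detect a decrease in BDM.
7. Wash out the drug, then compare fresh and cultured cells for firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining. Add isoproterenol dose responses if a transgenic cAMP reporter is available. These should stay similar with (S)-nitro-blebbistatin.

The evidence is limited and not consistent across laboratories, so he should establish the effect and its size here. Even a good outcome would not demonstrate strict equivalence to fresh cells or preservation past 40 hours.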